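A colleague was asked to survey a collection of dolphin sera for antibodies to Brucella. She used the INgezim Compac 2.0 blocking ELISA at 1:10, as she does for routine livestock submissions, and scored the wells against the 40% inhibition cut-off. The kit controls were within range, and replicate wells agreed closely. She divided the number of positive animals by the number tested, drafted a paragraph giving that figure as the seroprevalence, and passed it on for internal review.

The figure is probably too high, and the sera should be rerun at 1:20 before it is released. Valid controls show that the reagents worked, but they cannot show that a livestock dilution suits dolphins. This assay scores any interference with its own antibody as inhibition, and concentrated dolphin serum appears to supply some. Expect roughly 5 to 10% of unexposed animals to react at 1:10, and about three times as many at 1:5. Where exposure is rare, these could be most of the positives.

For the repeat, each well should receive 95 µL diluent and 5 µL serum, with the cut-off unchanged. She should not dilute further for safety, since true positives start to drop out around 1:40.

To justify the change, she should first assemble two reference groups. One consists of dolphins with infection proven by culture. The other consists of dozens under human care, with past negative serology, no contact with wild animals and no history compatible with brucellosis. Strandings of unknown status cannot measure specificity.

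Next, she should assay both groups in duplicate at 1:5, 1:10, 1:20 and 1:40, and plot percent inhibition, given by 100 × (1 − sample optical density / negative control optical density). The working dilution is the one that finds the most infected animals among those that flag no negatives. Ideally she would then test it on separate reference sera, because performance looks better on the samples used to choose a setting.

The revised paragraph should include confidence intervals and describe 1:20 as provisional, since few confirmed cases support it and degraded sera or early responses may behave differently. Discarding reactors that are negative by Rose Bengal is no substitute for retesting, as that test misses real cases. Any claim of infection needs culture and PCR, preferably on cerebrum and cerebrospinal fluid when carcasses are available.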